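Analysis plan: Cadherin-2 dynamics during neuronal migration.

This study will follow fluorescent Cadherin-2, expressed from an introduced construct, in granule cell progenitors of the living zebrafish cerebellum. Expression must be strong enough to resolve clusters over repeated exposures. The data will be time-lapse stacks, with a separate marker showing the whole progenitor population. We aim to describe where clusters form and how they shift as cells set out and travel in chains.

The usual approach is to tag the whole protein, or remove its adhesive region as a precaution, and analyze the brightest cells. This can stop the migration under study. Strongly expressed Cadherin-2 with an ectodomain deletion and an intact tail acts as a dominant negative, leaving cells polarized but outside chains. Arrest by the tagged full-length form has also been reported, with little supporting evidence. Either form severely deforms the hindbrain when overexpressed from mRNA.

1. We will delete EC2 through EC4, put mCherry in place of the cytoplasmic tail and retain the remainder. Granule cells tolerate this combination, whereas neither deletion has been shown to suffice alone.

2. We will express it mosaically at imaging levels, using heat shock around migration onset. Separate embryos will receive the dominant negative as a control for disruption.

3. As the deciding test, we will film bright cells beside non-expressing neighbors and compare whether they depart, whether they form chains and which way they go. Speed and elongation will not count as proof of tolerance, since cells that lose Cadherin-2 at this stage retain both while wandering singly.

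4. If bright reporter cells stall or stray, we will try lower expression and repeat that test.

5. Separately, we will confirm co-immunoprecipitation and colocalization with full-length Cadherin-2 carrying a different tag. The two co-precipitate from cultured-cell extracts, but the imaging evidence for overlap in embryos is limited. A membrane counterstain will identify surface clusters.

6. We will report positions and movements as those of the reporter, because neither pairing with endogenous cadherin nor a match to its distribution is established. We will draw no conclusions about regulation through the tail. Should quantitative native localization become necessary, we will first try tagging the endogenous gene.

Cluster analysis will begin only after cells at the brightness used for measurement have migrated like their neighbors.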